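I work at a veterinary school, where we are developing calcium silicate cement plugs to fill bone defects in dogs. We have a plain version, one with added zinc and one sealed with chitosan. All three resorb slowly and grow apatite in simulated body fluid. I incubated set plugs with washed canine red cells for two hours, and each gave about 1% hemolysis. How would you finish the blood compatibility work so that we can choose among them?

The apatite growth catches my eye, because it shows that your plugs trade ions with the surrounding liquid. That continues well beyond two hours. Reactive materials can tie in a brief assay, yet after a day one may have lysed a large share of the cells while another has barely touched them. You need a 24-hour measurement before choosing.

1. Wash fresh cells, preferably from several dogs, and suspend them at 1% in sterile phosphate-buffered saline.
2. For each cement and dog, prepare three tubes for 1 hour and three more for 24 hours. Include 3 and 8 hours if you care when damage begins.
3. Use the same mass, volume and buffer throughout. Try 90 mg per 0.9 mL, treating that as an unvalidated first guess.
4. For every harvest, include a saline negative, a water-lysed positive and each cement without cells. Borrowing early controls would count overnight cell deterioration and cement debris as damage.
5. Hold everything at 37 °C. At harvest, spin down the cells, transfer the liquid and spin it again.
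6. Subtract absorbance at 700 nm from that at 541 nm, then remove the corresponding blank to obtain A.
7. Using that harvest's controls, calculate hemolysis (%) = 100 × (A_cement − A_negative)/(A_positive − A_negative).

Record supernatant pH, although a rise would not by itself prove the cause. Also leave plugs in dilute lysate for 24 hours, since a cement that binds or degrades hemoglobin will look falsely gentle. Appreciable lysis in overnight saline means you need fresher cells. If every cement approaches total lysis, lower the loading or harvest at an intermediate time.

Show both times and select on the later one. The customary limits, under 2% for non-hemolytic and over 5% for hemolytic, were meant for short assays. I am extrapolating from slim evidence on another silicate, and your run will test whether it applies. Tubes lacking plasma and flow are probably harsher than a dog's bone.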